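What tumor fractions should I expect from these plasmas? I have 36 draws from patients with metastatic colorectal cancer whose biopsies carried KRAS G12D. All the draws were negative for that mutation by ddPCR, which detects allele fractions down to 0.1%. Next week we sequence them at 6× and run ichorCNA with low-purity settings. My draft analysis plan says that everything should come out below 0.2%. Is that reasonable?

No. That limit applies to one locus, and negative plasma can still show substantial tumor signal across the genome, so allow for tens of percent. Separately, ichorCNA sometimes plateaus near 5%, even with your depth and settings. In many other datasets it falls below 3% or to zero, even with tumor DNA present.

Find your own floor by running healthy plasma excluded from your reference panel, plus patient samples independently known to have low burden, since healthy plasma alone can understate it. Report values at that floor as unquantifiable, and treat those well above it as plausibly real.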